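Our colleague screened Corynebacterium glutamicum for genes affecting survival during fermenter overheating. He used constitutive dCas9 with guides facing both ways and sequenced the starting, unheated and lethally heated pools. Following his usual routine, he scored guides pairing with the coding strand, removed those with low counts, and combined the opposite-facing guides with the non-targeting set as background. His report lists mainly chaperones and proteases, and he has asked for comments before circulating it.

The report probably misses the translation machinery. Strong guides against ribosomal genes disappear during ordinary growth, so the count filter removes those genes. Their template-strand guides survive as partial loss-of-function alleles, but these were assigned to the background. That choice both hides potential hits and biases the null.

He should rebuild the null from non-targeting guides alone. Coding-strand scoring can stay wherever two or more guides have adequate untreated counts. Essential genes lacking their strong guides need separate, labeled template-strand scores. For either class, he should average log2(heated/unheated) frequencies per gene, calculate Z = (gene mean − null mean)/null standard deviation, and apply Mann-Whitney tests with multiple-testing correction.

The most useful new figure would show template-strand responses by functional class, because the inactive majority can conceal a shared ribosomal rise. Such a rise is the working prediction, although direct evidence comes from antibiotics in another species.

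A modest cost in log2(unheated/starting) would support real repression. Colony counts before and after heating mild inducible knockdowns would then distinguish protection from slow growth. Genes with flat template-strand scores should remain unresolved.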